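Standard typing of Staphylococcus aureus reads just seven conserved genes. Bacteria already living in a purchased mouse can match an experimental strain at all seven, so an inoculation that fails entirely can be scored as a success.

In fly embryos, the breathless reporter is a familiar airway label, but it also lights up several other tissues. A cell sorter collects whatever is bright enough, and those tissues' genes enter the supposed airway profile.

Both identifiers admit more than their users intend, and the target gets credit for everything admitted.

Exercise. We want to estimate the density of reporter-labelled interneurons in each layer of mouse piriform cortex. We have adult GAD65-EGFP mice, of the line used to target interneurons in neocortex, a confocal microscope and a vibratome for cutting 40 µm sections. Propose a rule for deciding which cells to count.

Solution. Green fluorescence corresponds to the sequence type or the airway label, and any excitatory cells expressing it correspond to the resident bacteria or stray tissues. Counting them would overstate interneuron density. Mice carrying resident bacteria can be screened out, but unwanted expression may be a property of the whole line, so we must discriminate between cells.

There is a specific reason for doubt. In the basolateral amygdala, roughly a third of this line's green cells appear to be principal neurons. That makes piriform cortex worth checking, but supplies no figure for it.

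Stain sections from several mice for CaMKII alongside interneuron markers, and calculate the CaMKII-positive share of green cells in each layer. Confirm by in situ hybridisation for excitatory Slc17a7 and inhibitory Gad1. Count a green cell as an interneuron when it expresses Gad1 without Slc17a7, and list excitatory and unresolved cells separately.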